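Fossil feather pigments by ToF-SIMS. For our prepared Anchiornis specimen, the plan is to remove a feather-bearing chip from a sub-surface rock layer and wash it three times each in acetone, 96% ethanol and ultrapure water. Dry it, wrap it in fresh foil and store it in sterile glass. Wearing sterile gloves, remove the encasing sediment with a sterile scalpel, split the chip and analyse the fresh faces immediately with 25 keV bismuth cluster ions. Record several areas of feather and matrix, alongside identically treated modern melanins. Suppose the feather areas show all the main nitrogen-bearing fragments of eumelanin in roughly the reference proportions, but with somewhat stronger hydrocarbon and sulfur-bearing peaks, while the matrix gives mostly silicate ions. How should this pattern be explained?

I am comparing a fossil with modern melanins that share its laboratory treatment, but not its preparation history, mineral surroundings or roughly 160 million years of burial. I need to ask which of those differences could produce this pattern.

Because the specimen has been prepared, I first wonder about consolidant. The references never received any, so it would not cancel, and ToF-SIMS sees only the outermost nanometres. To explain the result, though, it would have to reach a sub-surface layer, survive nine washes, coat a freshly split face and favour feather over matrix. Even then, acrylics and cyanoacrylates would give their own conspicuous fragments and would not reproduce the whole eumelanin series in the right proportions. A trace could add some hydrocarbon signal, but it is a very unlikely source of the match.

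The mineral setting could also change ion yields, so I would not treat peak heights as concentrations. That might shift some ratios, but it could hardly create a full set of nitrogen-bearing fragments confined to the feather.

Burial is the difference that matters for the extra peaks. Sulfide in sediment reacts with organic matter and becomes bound into it, while maturation and incorporated lipids add aliphatic material that resists washing. Pheomelanin could supply sulfur too, but a modest excess cannot distinguish it from sulfurization. Even benzothiazole-type fragments can arise during diagenesis, and the silicate-rich matrix cannot control for this because it has little organic matter to sulfurize.

I would explain the pattern as preserved eumelanin, localized to the feather and somewhat altered by burial. The stronger hydrocarbon peaks most likely reflect associated or matured aliphatic matter, and the sulfur peaks most likely reflect diagenetic sulfur incorporation. A minor pheomelanin contribution remains possible, but I would not infer it, or a reddish colour, from these spectra.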